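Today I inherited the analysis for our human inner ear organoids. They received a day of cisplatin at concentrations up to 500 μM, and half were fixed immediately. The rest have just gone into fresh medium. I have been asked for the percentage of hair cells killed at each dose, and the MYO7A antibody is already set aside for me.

I need to distinguish dead cells from unstained ones. Mouse cochlear hair cells can stay intact at our top dose yet show almost no MYO7A, probably because they stop making protein. I don't know whether organoids do this, but it would badly inflate my kill estimate.

I'll add phalloidin and DAPI and score bundles or cuticular plates paired with healthy-looking nuclei, with no MYO7A requirement. Tomorrow I'll fix the remainder, since 24 drug-free hours largely restores the mouse signal. Brighter staining with unchanged structural numbers would tell me the marker had merely faded.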